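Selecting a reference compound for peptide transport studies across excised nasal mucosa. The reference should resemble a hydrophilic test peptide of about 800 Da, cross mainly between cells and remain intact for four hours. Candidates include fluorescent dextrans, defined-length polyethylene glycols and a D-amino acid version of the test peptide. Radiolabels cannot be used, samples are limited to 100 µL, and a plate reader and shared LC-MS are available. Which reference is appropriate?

Use a defined-length PEG near 800 Da, measured by LC-MS. It is hydrophilic, resists peptidases and crosses mainly between cells. Start around 100 µM in the donor, take 50 µL samples, use matrix-matched standards and divert salts to waste. Run blanks first, because PEG contamination is common.

The alternatives suit different purposes:

1. The all-D peptide is better if matching charge matters most, but you must establish its route and stability. Glycine has no D form, so an unblocked terminal glycine may still be trimmed. This varies in intestine and may not apply nasally, so check for shortened products over four hours. The peptide needs separate chambers, since ordinary LC-MS cannot distinguish enantiomers.
2. FITC-dextran 4 kDa is too large to match your peptide, but makes a useful plate reader check for leaks in the same chamber.

Before the main study, confirm PEG recovery after four hours with mucosa. You can then freeze samples and batch the LC-MS runs.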